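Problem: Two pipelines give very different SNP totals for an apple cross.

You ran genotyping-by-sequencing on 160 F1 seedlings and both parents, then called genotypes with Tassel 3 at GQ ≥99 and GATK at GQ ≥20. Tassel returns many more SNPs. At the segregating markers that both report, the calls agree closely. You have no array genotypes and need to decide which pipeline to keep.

Likely cause: The extra SNPs may be monomorphic sites with a few false heterozygotes. Even at GQ ≥99, Tassel 3 can produce tens of times more such sites than GATK. Comparing shared, segregating markers leaves them out.

Remedy: Examine each pipeline's entire output.

1. Drop unrelated or poorly sequenced seedlings, repeats and sites fixed for the alternative allele. Require about 80% of individuals called after GQ filtering.
2. For n called individuals, calculate heterozygosity, Ho = heterozygotes/n, and minor allele frequency, MAF = minor allele copies/(2n).
3. Where Ho <0.2, count every minor-allele call as an error. This is the tally you were missing.
4. Where Ho is 0.2–0.8, count minor-allele homozygotes and inconsistent parents if MAF ≤0.37, and homozygous parents otherwise. These sites are mappable.
5. Where Ho >0.8, count homozygous seedlings and heterozygous parents.
6. Vary GQ and compare the monomorphic and mappable tallies separately at equal numbers of mappable calls. Judge the last tally against its own class's calls.

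Evidence for the gap's size is thin and involves old software, so let your own tallies decide.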